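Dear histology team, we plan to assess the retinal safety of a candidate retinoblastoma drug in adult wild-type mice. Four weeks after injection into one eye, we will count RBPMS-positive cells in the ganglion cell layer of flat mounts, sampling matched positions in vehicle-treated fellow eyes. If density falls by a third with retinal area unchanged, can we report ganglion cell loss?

Thank you for the outline. A single marker defines your population, which becomes risky when it is taken into tissue containing cells that its validation missed. CD14, for example, is a serviceable monocyte marker in blood, but also labels some T cells in human liver.

The retinal version arises in RB1-deficient human organoids, where dividing cone precursors express ganglion markers such as SNCG. They inflate the neuronal count, so a cone marker has to be checked in each cell.

Your mice, though, have intact Rb1 and mature, tumor-free retinas. That is the tissue in which RBPMS is established as a selective ganglion marker, including for measuring loss after injury. We will use your panel unchanged, and you can report such a decline as ganglion cell loss.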